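One mass spectrometric method detects chlorine as a lead chloride ion, made from lead-containing reagent ions. Phosphorus in a sample cuts the reagent count sharply but the chlorine signal only slightly, probably because the converted ions can still react. Normalising to that count overstates chlorine. Any reference with a response of its own can distort the result it was meant to correct.

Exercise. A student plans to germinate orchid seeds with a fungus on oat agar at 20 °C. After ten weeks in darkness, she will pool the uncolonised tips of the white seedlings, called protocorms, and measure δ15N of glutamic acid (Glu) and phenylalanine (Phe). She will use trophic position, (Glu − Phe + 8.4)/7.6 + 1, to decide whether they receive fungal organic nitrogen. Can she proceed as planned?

Solution. The formula assumes that the subtracted term passes unaltered from food to consumer. Whatever the consumer adds to that term is deducted from the answer. Glu matches the chlorine signal, and Phe the reagent count. A falling count inflated chlorine, whereas rising Phe would remove one trophic level for every 7.6‰. She could then wrongly dismiss the fungal supply.

In adult mycoheterotrophs, Phe is about 11–20‰ above the fungus where this has been measured, while Glu changes little, so their difference resembles an autotroph's. The evidence is slender, and cultured protocorms may differ, but she should check before trusting the formula.

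She should harvest pure mycelium from replicate plates and, in place of wild neighbours, grow several autotrophs in the light on the same medium. For Glu and Phe separately, she should calculate protocorm minus autotroph mean and protocorm minus fungus. Uptake would be supported by clear enrichment of both over the autotrophs, together with a larger rise over the fungus in Phe.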